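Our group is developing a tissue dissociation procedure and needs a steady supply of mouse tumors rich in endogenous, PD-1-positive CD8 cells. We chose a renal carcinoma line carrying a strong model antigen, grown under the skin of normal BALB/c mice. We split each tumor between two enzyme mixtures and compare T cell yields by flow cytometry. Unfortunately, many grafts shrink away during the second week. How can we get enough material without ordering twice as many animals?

The likely obstacle is an early CD8 response to the antigen, and a heavier inoculum can meet the same fate. Remove those cells temporarily, even though they are what you want to collect. They can return in abundance and acquire exhaustion markers, probably because the growing tumor keeps presenting antigen.

1. Implant 2.5 to 5 million cells and give 200 µg of a validated CD8-depleting antibody, such as clone 2.43, intraperitoneally on the same day. Give no further doses.
2. Verify depletion in blood within a few days, then monitor weekly with a staining clone that 2.43 does not block.
3. Collect tumors at roughly three weeks, waiting longer within humane limits if recovery lags.
4. Split each tumor as before, and measure CD8 cells per gram and PD-1 expression.

This approach rests on one pancreatic model, so first compare take, growth and infiltration against an isotype control. Should colleagues borrow it for immunotherapy, they will need undepleted treated controls and staining for the residency marker CD103, because early immune blockade can undermine later treatment.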